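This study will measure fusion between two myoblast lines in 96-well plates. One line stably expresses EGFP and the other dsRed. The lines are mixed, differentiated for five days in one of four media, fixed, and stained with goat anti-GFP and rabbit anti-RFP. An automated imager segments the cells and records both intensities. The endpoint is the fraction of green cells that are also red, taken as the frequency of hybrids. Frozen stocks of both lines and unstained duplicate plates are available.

Hybrid scoring will be conditional on unmixed control wells. Some rabbit anti-RFP antibodies bind EGFP, which would cause unfused green cells to be recorded as hybrids in every medium. Unfused dsRed cells would remain single-colored, so their presence will not count as validation. The prevalence of this problem is unknown, and we will test our own reagent.

Each line will be differentiated alone, exposed to the complete antibody panel and imaged with the experimental settings. The key quantity is c, the fraction of cells in EGFP-only wells classified as red, examined over the full range of green intensity. If red signal is present and disappears on omitting anti-RFP, the duplicate plates will be stained with another antibody that passes the same controls. Final thresholds must exclude EGFP-only cells and retain dsRed-only cells.

To gauge bias in the original plates, we will estimate the true hybrid fraction as (f − c)/(1 − c), where f is the observed fraction. This assumes similar EGFP levels and complete dsRed detection. If c is close to one, only restained plates will be reported.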